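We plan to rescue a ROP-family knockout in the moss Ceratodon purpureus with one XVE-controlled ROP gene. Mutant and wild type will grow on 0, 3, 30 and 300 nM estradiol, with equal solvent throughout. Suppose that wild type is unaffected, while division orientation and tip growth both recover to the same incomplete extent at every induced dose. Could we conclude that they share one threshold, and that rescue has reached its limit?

One might blame estradiol toxicity for the incomplete recovery, but your unaffected wild type argues against that.

What concerns me is treating two events in the same sampling interval as simultaneous. Thresholds that lie anywhere beneath the lowest input will look identical, just as any gain beyond the highest stays invisible. You would know only that both processes respond by 3 nM, and might wrongly merge two quite different requirements.

In Physcomitrium, division orientation can begin recovering at a lower dose than tip growth, and the entire graded rescue can occur under 1 nM, with some states only twofold apart. That sensitivity is unexplained, so it needs testing in Ceratodon.

Run 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM, and score the two traits separately. If their requirements differ enough, some dose should restore one without the other. Trust those phenotypes even where RT-qPCR cannot separate the plates. Include 5 nM and 1 µM before claiming a limit, and titrate between 1 nM and 1 µM if the latter adds expression or rescue. Then compare any true plateau with the summed wild-type ROP transcripts, since it may fall short of them.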